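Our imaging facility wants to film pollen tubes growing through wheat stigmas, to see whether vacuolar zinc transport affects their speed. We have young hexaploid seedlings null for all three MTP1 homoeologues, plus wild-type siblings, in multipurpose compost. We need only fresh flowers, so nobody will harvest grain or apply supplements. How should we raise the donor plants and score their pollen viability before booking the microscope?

Wash every trace of compost from the seedlings' roots and replant both genotypes in 1:1 sand and perlite by volume. Feed three times a week with full nutrients but just 0.005 µM ZnSO₄. Otherwise, zinc that the nodes would normally retain can poison both male and female organs, leaving you filming dead pollen. Even soil with half the zinc is too rich.

Just before anthesis, look for black pollen with iodine, because Alexander stain also reddens partly filled, dead grains. Support comes from one cultivar, so confirm recovery before booking.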